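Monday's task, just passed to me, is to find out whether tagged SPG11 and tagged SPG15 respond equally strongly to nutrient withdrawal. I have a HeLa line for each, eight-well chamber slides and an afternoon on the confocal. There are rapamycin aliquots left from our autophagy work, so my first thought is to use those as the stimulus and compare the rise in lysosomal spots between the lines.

A spot appears when enough tagged protein collects on a lysosome to stand out from the cytosol. My counts will therefore reflect binding, which low mTORC1 activity alone doesn't predict. In HeLa cells, starvation increases Rag-dependent recruitment of SPG11 and SPG15, while rapamycin or Torin1 takes both below the fed baseline. With rapamycin alone, I'd have no rise to compare.

Each line needs fed wells, wells with 200 ng/ml rapamycin in medium, and wells washed three times and left in PBS with calcium and magnesium. After 1 h at 37°C, I'll fix in 3% formaldehyde and permeabilize with 0.1% saponin. I'll stain the tag with mTOR, which should leave lysosomes only in the starved wells, and run LAMP1 in parallel.

Freed protein can brighten a cell, so I'll count spots at one threshold in unsaturated images taken at identical settings, covering at least 20 cells per condition in three replicates. I'll compare the lines on their change from fed to starved, and plot rapamycin as a separate result.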